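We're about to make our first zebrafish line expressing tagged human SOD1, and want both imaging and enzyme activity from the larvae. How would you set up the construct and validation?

I'd make a Tol2 line with the ubiquitin (ubb) promoter driving human SOD1, a flexible linker of 10 to 15 residues and C-terminal monomeric EGFP or tdTomato. Broad expression gives enough enzyme to assay whole larvae, and a monomeric or tandem tag limits artificial clumping. Gal4/UAS is better for imaging particular neurons, while a separate reporter with untagged SOD1 is the fallback if the fusion impairs activity.

Test both fusions before raising fish. Inject about 100 pg of mRNA, with untagged SOD1 and uninjected embryos as comparisons, and check fluorescence, size by western and activity on a native gel at one to two days. SOD1-EGFP can run too close to mouse SOD1 to quantify, whereas SOD1-tdTomato separates. Zebrafish SOD1 may run differently, so choose a fusion that runs clear of the bands in the uninjected lane. If it performs poorly, move the tag to the other end.

For the line, inject about 25 pg each of plasmid and transposase mRNA at the one-cell stage. Keep three independent founders and outcross until transmission is about 50%, suggesting a single insertion locus. If mutants will follow, consider a phiC31 landing site so that expression matches.

For activity, homogenise 30 to 50 larvae at four to five days without SDS and run 20 to 50 µg on a native gel beside nontransgenic siblings. Scan for fluorescence, then stain with NBT and riboflavin. A clear band matching the fluorescence reports your fusion's activity, provided the siblings show no clearing there.

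Use a casper or nacre background for imaging, because PTU binds copper and could confound your activity measurements.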